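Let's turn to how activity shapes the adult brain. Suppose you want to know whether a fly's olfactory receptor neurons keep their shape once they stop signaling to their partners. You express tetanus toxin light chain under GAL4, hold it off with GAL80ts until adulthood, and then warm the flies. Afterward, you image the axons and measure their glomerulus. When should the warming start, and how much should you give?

Think of that incubator dial as a dose knob. This toxin can harm axons, and young adults kept at thirty degrees are especially exposed. A smaller glomerulus might simply be an injured one, and an inactive-toxin control won't tell you which.

So let your flies grow up at seventeen degrees and spend about eight adult days there. Then go to only twenty-seven and a half, for around four days. Those numbers come from one neuron class, so look for fragmented axons, blind to genotype, and check that downstream responses are blocked. You want just enough toxin to silence.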